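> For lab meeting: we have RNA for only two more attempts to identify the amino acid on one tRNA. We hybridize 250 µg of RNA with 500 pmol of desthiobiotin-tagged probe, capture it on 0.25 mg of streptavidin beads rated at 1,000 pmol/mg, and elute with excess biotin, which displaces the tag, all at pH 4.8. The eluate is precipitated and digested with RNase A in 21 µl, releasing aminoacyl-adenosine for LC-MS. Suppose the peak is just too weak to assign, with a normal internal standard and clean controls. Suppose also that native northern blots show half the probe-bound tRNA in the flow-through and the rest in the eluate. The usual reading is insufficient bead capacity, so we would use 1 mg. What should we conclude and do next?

The arithmetic comes first. Our 0.25 mg of beads can nominally hold 250 pmol, and we offer 500 pmol of probe. If free and hybridized probe compete about equally, half the probe-bound tRNA should flow through, which is what the blot shows. Still, other faults could produce an even split.

Poor hybridization would leave tRNA in the flow-through, but it would be free tRNA, and ours is probe-bound. Incomplete elution would strand material on the beads, yet the remainder appears in the eluate. Weak binding at pH 4.8, slow capture of a bulky hybrid, or a half-untagged probe could each mimic saturation, and the blot cannot exclude them. However, each would have to land by coincidence on the fraction that capacity already predicts. More beads would also help with the first two, and a probe that badly made is unlikely.

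Could the larger bead bed hurt us? With 1 mg there will be empty sites that might recapture desthiobiotin during elution. But biotin binds far more tightly, and even 100 µl at a typical millimolar concentration supplies a hundred times the total capacity. A larger eluate will not dilute the sample, because we precipitate it and digest in the same 21 µl. Twice as much probe will come through, but the normal internal standard gives no hint of ion suppression so far, and the clean controls give none of troublesome background.

The weak peak could also reflect low charging or loss of the amino acid, neither of which this northern measures. Acidic conditions protect the ester, though, and doubling recovery should double whatever charged tRNA survives. Halving the probe instead would relieve competition, but might sacrifice hybridization that currently works.

I am fairly confident that bead capacity explains the loss. The gain can only be about twofold, so assignment is less certain, but that is a useful gain for a peak just below the threshold. We should run the next attempt with 1 mg of beads and leave the rest of the protocol unchanged.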